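Dear student,

A protein that we call dead is often only weakened, and what survives can accomplish a surprising amount.

Take a β2 adrenergic receptor with a supposedly uncoupling mutation. When overexpressed, it still produces a sizeable calcium response to its agonist, even though little of it reaches the cell surface. Abundant expression and an amplifying pathway probably make a few working receptors go a long way.

Or take Cdc5, a yeast kinase that finds chromosomes by binding a phosphorylated partner. Changing the two residues that clasp the phosphate devastates binding in a tube but preserves much of the recruitment in cells, possibly through the surrounding cleft. Disrupting that cleft nearly abolishes it. Neither the receptor nor the two-residue mutant lives up to its label.

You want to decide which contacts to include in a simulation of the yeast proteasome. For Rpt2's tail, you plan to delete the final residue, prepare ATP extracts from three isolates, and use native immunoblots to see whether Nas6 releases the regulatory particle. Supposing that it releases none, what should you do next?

You too would be asking a slight alteration to represent complete loss, when leftover function could give a normal reading. Your terminal carboxylate is like Cdc5's phosphate clasp, and the remaining tail, perhaps its tyrosine, is like the cleft. Intact particles, like the calcium signal, needn't mean that nothing was damaged. You could end up omitting a real contact from your model.

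Diluting DNA helps to probe the receptor assay, but you need a stronger allele, as with Cdc5. Remove the whole three-residue HbYX docking motif. Rpt2 becomes Nas6-sensitive only then, whereas one residue suffices for Rpt3 and Rpt5. You will still have enough 26S. Run 0, 0.1 and 1 µM Nas6 beside wild type, extend to 10 µM if the change is faint, and expect a smaller effect than for those other tails.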